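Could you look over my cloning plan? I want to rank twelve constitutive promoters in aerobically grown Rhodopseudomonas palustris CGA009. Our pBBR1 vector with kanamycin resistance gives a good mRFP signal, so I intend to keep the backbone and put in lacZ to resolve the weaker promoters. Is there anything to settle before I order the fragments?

Build with gentamicin resistance and select at 300 µg/mL. Kanamycin holds pBBR1 with mRFP well, but with lacZ it can leave less than one plasmid per chromosome while cultures still grow and show activity.

Start with one real lacZ construct. Extract total DNA at mid-exponential phase and divide marker copies by chromosomal dxs copies using qPCR. A ratio below one means poor maintenance. Also time how quickly each antibiotic stops wild type, then plate without drug and allow ten days for survivors. Order the series once arrest is fast and irreversible and the pilot holds its plasmid.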